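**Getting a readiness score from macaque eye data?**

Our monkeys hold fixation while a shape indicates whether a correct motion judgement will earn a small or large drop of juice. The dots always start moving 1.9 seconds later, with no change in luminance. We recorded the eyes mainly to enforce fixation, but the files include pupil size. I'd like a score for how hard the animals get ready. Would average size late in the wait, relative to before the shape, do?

**Best answer:** Use the speed of dilation first and size second. If the monkeys gear up just before the motion, their lagging pupils may be rising at different rates while still nearly equal in size.

Fit a least-squares line to cleaned pupil size against time, from roughly 700 ms before motion onset to 300 ms after, and compare gradients between juice amounts. Steeper suggests more preparation.

Those timings come from limited human evidence. Fix your start from the last rise in the all-trials average, and end before your animals' motion-evoked response begins.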